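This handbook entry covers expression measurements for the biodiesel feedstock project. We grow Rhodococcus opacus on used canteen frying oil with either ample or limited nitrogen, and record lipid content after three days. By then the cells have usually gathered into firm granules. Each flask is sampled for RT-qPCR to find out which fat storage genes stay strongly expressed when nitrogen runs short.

The decisive step is a full hour in 40 mg/mL lysozyme at 37 °C. The waxy envelope invites force, but steel beads usually leave degraded RNA or none.

1. Collect about 10 mg of wet cells. Wash the granules with 500 µL of 0.1% Tween 80 to loosen the fat, then 500 µL of 0.5% NaCl to rinse.
2. Drain completely so that the enzyme stays concentrated.
3. Digest in 100 µL of the lysozyme solution as above. Short, weak treatments can fail, and SDS adds no clear benefit.
4. Add silica column lysis buffer and finish the kit procedure. Do not switch to TRIzol, which is unlikely to yield intact RNA from this digest.
5. Apply DNase and include controls lacking reverse transcriptase, because much DNA can carry over.
6. Check for crisp 23S and 16S bands at a ratio near 1.4–1.5. A smear, or a ratio of 1 or below, suggests damage.

Transcript stability during digestion is unknown, so verify modest differences using cells stabilized at harvest.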